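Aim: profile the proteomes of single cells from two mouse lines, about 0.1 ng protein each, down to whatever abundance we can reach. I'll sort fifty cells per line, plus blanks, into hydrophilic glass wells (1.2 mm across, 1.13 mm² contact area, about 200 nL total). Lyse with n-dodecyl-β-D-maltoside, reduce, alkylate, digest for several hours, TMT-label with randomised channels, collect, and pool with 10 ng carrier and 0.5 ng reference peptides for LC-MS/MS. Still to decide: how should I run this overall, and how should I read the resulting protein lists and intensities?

A protein released at lysis spends hours in 200 nL, repeatedly diffusing to the glass. Spread over 1.13 mm², the cell supplies about 0.09 ng/mm², whereas a protein monolayer holds roughly 1 ng/mm² or more. The surface therefore never saturates. Hydrophilic glass and maltoside reduce binding, but retaining just a few percent of a monolayer would remove a substantial share of the sample. Losses will depend on sequence and push scarce proteins below detection.

The surviving peptides meet the carrier only at pooling, too late to prevent those losses. Being about a hundred times more plentiful, the carrier then drives identification, so a protein can be listed with almost no single-cell signal.

Earlier, the living cell waits in suspension, but brief, cold handling should barely alter its abundant proteins.

The run should yield useful relative profiles, roughly hundreds to a thousand mostly abundant proteins, with depth limited partly by adsorption. Use smaller wells and volumes if available, keep maltoside present, control evaporation, and rinse wells with labelled carrier at collection. Estimate recovery by comparing 0.1 ng of lysate processed in wells with equivalent bulk-prepared digest. Count only proteins with reporter signals clearly above blanks, and compare each protein between lines after normalisation. Missing values do not establish absence, and intensities do not give absolute cellular amounts.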